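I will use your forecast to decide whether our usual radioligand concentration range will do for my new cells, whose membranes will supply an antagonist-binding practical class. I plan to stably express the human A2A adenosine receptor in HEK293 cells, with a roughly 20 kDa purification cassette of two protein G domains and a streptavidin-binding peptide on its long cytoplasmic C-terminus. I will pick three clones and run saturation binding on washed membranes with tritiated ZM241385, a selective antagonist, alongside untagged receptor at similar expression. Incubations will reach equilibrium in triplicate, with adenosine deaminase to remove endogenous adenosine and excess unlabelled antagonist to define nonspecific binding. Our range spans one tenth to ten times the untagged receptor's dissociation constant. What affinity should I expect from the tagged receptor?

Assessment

Your dissociation constant will come from filter counts, total minus nonspecific, fitted against the concentration of ligand you added. Equilibrium incubations and excess unlabelled antagonist make those counts a fair measure of occupancy, so the main assumption is that the tag leaves the binding pocket alone.

ZM241385 binds among the transmembrane helices and extracellular loops, while your cassette sits across the membrane at the end of a flexible tail of roughly 120 residues. Direct obstruction is therefore implausible, and that tail is dispensable for high-affinity antagonist binding. The cassette could conceivably disturb G protein coupling and shift the balance between active and inactive receptor. That would matter for an agonist, but ZM241385 favours the inactive state, which should already predominate in washed membranes treated with adenosine deaminase. Protein G itself binds antibodies and has nothing to do with the signalling G proteins.

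There is also a risk that the fusion folds or traffics less efficiently. However, receptor that cannot bind simply drops out of the measurement, lowering the maximum binding without changing the affinity of the remainder. Your three clones could thus differ in plateau height while reaching half saturation at the same concentration.

Ligand depletion could make affinity look weaker if a clone expressed so much receptor that free ligand fell well below what you added. Since you are comparing at similar expression, and your range already serves for the untagged receptor, the tag gives no new reason to expect that. Your concentrations cover about 9 to 91 percent occupancy, and even a twofold weakening would give about 5 to 83 percent, which still defines a usable curve.

I expect the tagged receptor to have essentially the same affinity as the untagged one, with a dissociation constant of around a nanomolar and within about twofold of your own control value. I am quite confident of that, so go ahead with your usual concentration range for the practical class.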